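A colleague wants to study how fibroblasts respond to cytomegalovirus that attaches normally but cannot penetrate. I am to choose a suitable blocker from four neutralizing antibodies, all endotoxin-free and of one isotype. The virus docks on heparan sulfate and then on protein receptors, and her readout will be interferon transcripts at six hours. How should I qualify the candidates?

I need to certify a finished state, and the convenient test, binding on ice, may see only its beginning. Anything that fails after the checkpoint gets counted as a success. Stem cell workers meet this when pancreatic progenitors display the right markers but make few insulin-producing cells, so they approve protocols on final yield.

Cold binding is my marker, and lasting attachment is my yield. If I confuse them, her cells could carry less virus than controls, and she would credit a weaker response to blocked penetration.

An unchanged count on ice is insufficient, because an inhibitor can pass that test and still halve retention at 37°C. Nobody knows how general this is, so every candidate gets both temperatures. For the warm test I will add pretreated virus for 20 minutes, replace it with antibody-containing medium, and fix 100 minutes later. Using separate capsid and envelope labels, I will count total particles and the fraction of capsids without envelope. I will accept only an antibody that matches control binding in both tests while sharply lowering that fraction.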